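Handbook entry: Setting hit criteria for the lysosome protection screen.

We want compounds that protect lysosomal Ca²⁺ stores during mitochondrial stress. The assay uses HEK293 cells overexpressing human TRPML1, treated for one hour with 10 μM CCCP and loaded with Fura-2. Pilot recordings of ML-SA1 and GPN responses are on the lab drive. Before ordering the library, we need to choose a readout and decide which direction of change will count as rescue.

Define rescue as both responses returning toward vehicle. Expect CCCP to lower the GPN peak but raise the ML-SA1 peak, even in this overexpressing line. Selecting for bigger ML-SA1 peaks could therefore select compounds that worsen stress.

GPN roughly reports store content, whereas agonist-driven release scales with channel number × open probability × driving force. Reactive oxygen species (ROS) keep TRPML1 more active, and that gain can outweigh the Ca²⁺ lost through leakage.

1. Give each probe to separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA, which excludes influx. Use submaximal ML-SA1, because saturation can hide enhancement.
2. Subtract baselines and divide each treated peak by its vehicle peak. Measure the CCCP effect in our cells before setting cutoffs.
3. Interpret the ratios as a pair. GPN below one with ML-SA1 above one suggests sensitized, leaking channels. Two low ratios suggest depletion, with sensitization still possible. A fall in ML-SA1 alone suggests blocked or fewer channels.
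4. Confirm by whole-endolysosome patch clamp, which fixes luminal composition. Expect increased basal current in this line, and increased agonist-evoked current at endogenous expression.
5. Test ROS dependence with 5 mM N-acetylcysteine and, separately, oxidant-insensitive zebrafish TRPML1.1. Each should largely remove the basal current increase. These controls are established for currents, so validate them before using them as Fura-2 standards. Blocking oxidant-activated channels may take 50 μM ML-SI3.
6. Check lysosomal pH and acute CCCP addition to assess protonophore effects. Direct activation is not expected at this dose, and unchanged LysoTracker staining cannot exclude a modest pH shift.

Treat hits as provisional, since leak-driven depletion is inferred and GPN can also release ER Ca²⁺. Nearly empty stores may abolish the enhancement. Do not transfer these criteria to constitutively open TRPML1, TRPML2, TRPML3 or TPC2.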